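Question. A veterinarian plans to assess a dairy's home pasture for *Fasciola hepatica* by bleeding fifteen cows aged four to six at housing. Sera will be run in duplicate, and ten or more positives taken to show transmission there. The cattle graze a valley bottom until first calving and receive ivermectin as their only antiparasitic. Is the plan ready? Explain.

Model answer. Two successive exposures are being judged with one undated result. If the first leaves a lasting mark, it is easily mistaken for the second. Ivermectin does not kill flukes, so valley infections could supply all ten positives and condemn a safe home pasture.

Requiring a majority gives no protection, because untreated heifer infection can apparently keep many cows seropositive for years, probably through a few surviving flukes. The plan needs revising.

Before turnout, measure numerical antibody levels in second-season heifers, first-lactation cows and the oldest cows, and test the cows' faeces. A decline with age and few eggs favours persistence. Uniformly high levels, strong coproantigen results and several shedders favour reinfection. Retest initially negative cows at housing, and implicate the home pasture only if they seroconvert without other exposure, including dry-period grazing.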